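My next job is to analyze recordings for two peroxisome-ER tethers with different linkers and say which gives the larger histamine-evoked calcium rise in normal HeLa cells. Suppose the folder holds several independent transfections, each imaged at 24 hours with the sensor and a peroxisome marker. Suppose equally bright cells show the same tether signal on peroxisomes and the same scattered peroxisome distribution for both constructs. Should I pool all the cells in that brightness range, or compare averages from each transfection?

Cells in one dish share a transfection and its handling, so pooling them would overstate my replication. I want the averages.

Before calculating them, I should ask whether the groups are comparable. A linker change can alter how much tether reaches peroxisomes and whether they gather by the nucleus. If one construct were diffuse and the other clustered, I would try matching cells on peroxisomal signal and position. Here both features already agree at similar brightness, with the sensor present. That confound is unlikely, and further matching would only cost me cells.

I don't need to request an ACBD5 knockdown either, since I am being asked about normal cells and nobody is claiming replacement.

I'll subtract each cell's baseline from its histamine peak, keep the baselines in a separate column, and average by construct within each transfection. Then I'll compare those averages, pairing the ones run together, and report the difference between constructs with its confidence interval.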